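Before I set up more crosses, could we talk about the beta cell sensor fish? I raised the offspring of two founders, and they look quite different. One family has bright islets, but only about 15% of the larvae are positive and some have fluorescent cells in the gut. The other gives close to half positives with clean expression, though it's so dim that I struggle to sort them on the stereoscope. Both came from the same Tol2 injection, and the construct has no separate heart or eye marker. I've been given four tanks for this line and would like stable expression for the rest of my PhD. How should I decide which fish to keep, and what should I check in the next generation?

Keep both for one more generation, favouring the bright family if its islets are healthy. Founder germlines are mosaic, so 15% is normal, and 50% doesn't establish a single insertion. The gut cells could reflect an extra insertion that will segregate away, or a position effect that won't.

1. Give two tanks to bright F1s, preferring those with clean guts, and one to the dim family. Reserve the fourth for F2s.
2. Outcross about four to six F1s per family individually to wild types, since siblings can carry different insertions.
3. Score around 100 larvae per clutch at 3 to 5 days, before feeding adds gut autofluorescence. Look for about 50% positives of uniform brightness, as 75% or more suggests multiple insertions.
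4. Test both families on your experimental microscope with a stimulus known to move the sensor. Dim fish may image perfectly well, while very bright ones can have disturbed beta cells, so compare glucose levels with negative siblings and check islet morphology.
5. Found the line from one F1 whose offspring pass, and confirm 50% transmission and steady brightness in the F3.

If gut expression persists, it is usually tolerable for islet imaging. Otherwise, use the dim line with fin clip genotyping, or screen more founders. Maintain the winner by outcrossing, check each generation for silencing, and freeze sperm early.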